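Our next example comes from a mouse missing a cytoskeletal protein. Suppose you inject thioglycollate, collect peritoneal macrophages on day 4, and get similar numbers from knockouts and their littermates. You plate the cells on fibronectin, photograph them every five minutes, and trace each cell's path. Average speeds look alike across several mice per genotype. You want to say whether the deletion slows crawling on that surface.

Can you take the similarity at face value? Remember when we worry: someone infers movement from a late cavity count, where fewer arrivals might balance fewer departures. That person needs a brief LPS exit challenge and a transwell assay.

Here, though, you watched individual cells move. A measured speed contains no balance of entry against exit. So do the usual analysis. Average the tracks within each mouse, compare genotypes with mice as your replicates, and give the confidence interval. If it rules out meaningful slowing, report comparable crawling speed on fibronectin.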